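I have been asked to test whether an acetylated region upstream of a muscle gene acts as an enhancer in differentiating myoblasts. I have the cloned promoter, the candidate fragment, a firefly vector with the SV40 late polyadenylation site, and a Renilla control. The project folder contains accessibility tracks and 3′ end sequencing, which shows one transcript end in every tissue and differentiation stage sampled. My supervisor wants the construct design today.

My first question is whether this vector could miss the activity. That can happen when a gene has alternative 3′UTRs and a weak proximal polyadenylation site. An enhancer may then increase mature mRNA by improving cleavage, which the already efficient SV40 site would mask.

This gene, however, ends at one position throughout differentiation. It has no weak proximal alternative to put in a reporter and no 3′UTR switch to follow. The usual vector suits the question.

I'll make two constructs, one with the native promoter alone and one with the promoter plus the candidate. I'll transfect equimolar amounts alongside Renilla, induce differentiation, and harvest them together. A promoterless vector will show background, and a known muscle enhancer will show that the cells respond. For each well I'll divide firefly by Renilla, then calculate the candidate's fold change over promoter alone across independent transfections.

A reproducible increase will support enhancer activity. If the signal stays level, I'll report no detected transcriptional enhancement under these conditions. I can order the primers this afternoon.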